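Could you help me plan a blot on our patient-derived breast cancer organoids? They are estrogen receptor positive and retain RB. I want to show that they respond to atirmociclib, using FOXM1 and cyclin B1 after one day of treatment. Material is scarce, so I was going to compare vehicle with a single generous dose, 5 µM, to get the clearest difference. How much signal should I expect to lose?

You may lose less at 5 µM than at 0.5 µM, so I would change the dose. Blocking CDK4 holds cells in G1, which depletes both proteins. However, atirmociclib's margin over CDK2 and CDK1 is only a few hundredfold, and micromolar treatment can use it up. Cells that then stall in G2/M carry plenty of both markers, making a sensitive culture look unresponsive.

First, spare your organoids by running replicate twofold dilutions from 5 µM to about 0.08 µM in an RB-positive breast line. Expect a trough followed by a partial rise, and let the fitted curve turn upward.

Next, measure DNA content, phospho-RB and growth at those doses. Include RB-deficient MDA-MB-468 cells and a more selective inhibitor. Set aside doses that increase G2/M or substantially slow the RB-deficient cells.

Finally, take two lower doses that give clean G1 arrest into the organoids. Save some cells for DNA staining, because the turning point may differ there. The involvement of other CDKs is inferred from correlation, so that check matters.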